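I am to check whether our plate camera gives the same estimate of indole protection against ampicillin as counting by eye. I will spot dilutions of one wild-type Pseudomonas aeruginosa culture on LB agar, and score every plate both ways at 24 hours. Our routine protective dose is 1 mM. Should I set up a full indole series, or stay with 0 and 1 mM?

A comparison at a single setting makes me pause. In platelet tests, the better diluent apparently changes with how long the blood has rested, for unknown reasons. And in this assay, mutants can need a different indole dose from their parent, so testing only at 1 mM can falsely make a gene seem necessary.

But that takes candidates with different responses to indole. I have one strain, and both methods count the very same colonies. Neither has an indole optimum to miss.

I'll stay with 0 and 1 mM, separately enclosed, with and without ampicillin. Then I'll calculate protection from each set of counts and compare the paired values.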